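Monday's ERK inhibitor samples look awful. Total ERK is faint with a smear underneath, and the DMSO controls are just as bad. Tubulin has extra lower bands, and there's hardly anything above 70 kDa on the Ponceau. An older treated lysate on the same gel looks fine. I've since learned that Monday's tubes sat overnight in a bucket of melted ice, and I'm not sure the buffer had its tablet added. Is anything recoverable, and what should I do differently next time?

Monday's lysates are almost certainly degraded, and I'd repeat the experiment. The smear, tubulin fragments and missing large proteins all fit proteolysis overnight, especially without inhibitors. The good older lysate clears the gel, transfer and antibodies, and the equally bad DMSO controls clear the drug.

Adding inhibitors now won't reverse it, and phosphates were probably lost too, so don't quantify these. Anything from Monday that was frozen promptly or boiled in sample buffer may be usable. Run a little beside the older lysate and look for large proteins on the Ponceau and a clean ERK doublet.

For the repeat:

- Add protease and phosphatase inhibitors just before use and mark the tube. Many tablets cover only proteases.
- Rinse with cold PBS, lyse on ice for 15 to 20 minutes, and spin at about 14,000 g for 10 minutes at 4°C.
- Set some aside for the protein assay, heat a portion in sample buffer at 95°C for 5 minutes, and freeze the rest in aliquots at −80°C that day.
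- If time is short, snap-freeze washed pellets and lyse later.

If degradation persists, lyse directly in hot SDS buffer. It's also worth blotting phospho-RSK, since phospho-ERK can stay high or rise with some ERK inhibitors even when they work.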